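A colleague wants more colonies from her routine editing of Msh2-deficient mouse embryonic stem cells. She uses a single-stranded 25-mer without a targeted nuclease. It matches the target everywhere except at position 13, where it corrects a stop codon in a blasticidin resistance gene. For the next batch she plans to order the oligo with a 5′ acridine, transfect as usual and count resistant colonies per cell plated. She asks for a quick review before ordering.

An end cap would disappoint if she needed to carry along a second change near the 5′ end, say at position 5. The oligo is cut internally, so capping it yields more edited colonies while most still lack that outer change. Her oligo, however, has just one change, in the centre, and she selects for it directly. There is no outer change to lose, and a greater number of edited colonies is exactly what a 5′ acridine provides. She should order the acridine oligo and run the batch as planned.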